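Yeast display is meant to put a folded receptor on a cell's surface, where we can study it. Clone the whole annotated outer region, though, and you may include a short greasy stretch that probably makes the protein clump inside the cell. Trim that stretch and display can improve sharply.

Now consider immunologists removing T cells from infected mice. Taking away either of the two main subsets can lower survival, yet taking away both can leave it near normal. Nobody knows why, although the remaining subset possibly does damage when unrestrained.

These cases share no known mechanism, but in both, something left behind can make matters worse than its absence would.

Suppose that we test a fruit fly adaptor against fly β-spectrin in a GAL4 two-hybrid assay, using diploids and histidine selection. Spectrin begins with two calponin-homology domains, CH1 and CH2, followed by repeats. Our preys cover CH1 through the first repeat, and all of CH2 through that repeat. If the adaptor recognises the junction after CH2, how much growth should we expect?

Notice that our cuts follow the annotation, so one unit is never opened. If part of such a unit hinders the rest, every construct understates what the rest can do. Here CH2 corresponds to the untrimmed receptor, and dropping only CH1 resembles the incomplete depletion. We might therefore see little growth and wrongly reject the adaptor.

The analogies cannot tell us where to cut. We know that from mouse βII-spectrin, where deleting the first helix of CH2 as well as CH1 can make a faint interaction strong, probably by relieving masking. Unlike the greasy stretch, this helix belongs to the fold, and its effect in flies needs checking. So keep the intact preys, and add the fly equivalent of mouse residues 185–411, beginning inside CH2. Rank all three on 0–200 mM 3-aminotriazole, which makes selection progressively harder, with low steps at 1, 2, 5 and 10 mM.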